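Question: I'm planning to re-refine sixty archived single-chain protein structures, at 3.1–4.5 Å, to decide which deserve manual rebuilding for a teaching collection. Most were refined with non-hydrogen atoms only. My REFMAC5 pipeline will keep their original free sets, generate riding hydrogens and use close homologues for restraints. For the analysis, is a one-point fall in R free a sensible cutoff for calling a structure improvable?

Best answer: Your cutoff depends on a pipeline step that looks neutral because it estimates nothing new. A step like that can still bias a score. If it mostly pushes one way, processing more cases won't average it out, and borderline cases will land on the wrong side of any threshold.

The step I mean is generating hydrogens. At worse than 3 Å, it raises REFMAC5's R free for most structures, by about half a percentage point. The reason is an open question. A model capable of improving by 1.3 points might therefore show 0.8 and miss your list. The penalty varies between structures, so lowering the cutoff won't cleanly correct it.

Fix the pipeline first, with MAKE HYDROGEN NO for all sixty. Keep automatic X-ray weighting, since resolution doesn't predict the best fixed value. Give each structure 40 cycles with homologue restraints, followed by a separate 20-cycle jelly-body run at sigma 0.01 with the homologue restraints removed. Recalculate each starting R free in the same program without hydrogens, and apply your cutoff to that difference.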